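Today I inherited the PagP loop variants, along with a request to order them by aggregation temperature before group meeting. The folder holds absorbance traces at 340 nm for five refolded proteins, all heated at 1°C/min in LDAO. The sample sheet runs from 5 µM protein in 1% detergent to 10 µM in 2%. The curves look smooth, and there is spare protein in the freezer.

I could just fit and sort, since everything works out to about 8,600:1 detergent to protein. But that would assume the ratio alone sets the midpoint. More protein encourages aggregation, more detergent can hinder it, and nothing requires them to cancel. Detergent can apparently win even when most micelles are already empty. My 10 µM samples could therefore look best for reasons unrelated to their loops.

Would a simple protein titration settle it? No, because it might slope downward and persuade me to adjust the concentrated samples upward, worsening the bias. I need two wild-type series: 5 to 25 µM at a steady 1% LDAO, and 2.5 to 20 µM with LDAO rising proportionally from 0.5 to 4%. I will check circular dichroism and oligomer content beforehand, especially where detergent is scarce.

Too little is known for me to borrow a correction for PagP. I will plot both trends, find a low concentration in the linear region with proper folding and a full transition, and rescan all five there with one detergent level and one ramp.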